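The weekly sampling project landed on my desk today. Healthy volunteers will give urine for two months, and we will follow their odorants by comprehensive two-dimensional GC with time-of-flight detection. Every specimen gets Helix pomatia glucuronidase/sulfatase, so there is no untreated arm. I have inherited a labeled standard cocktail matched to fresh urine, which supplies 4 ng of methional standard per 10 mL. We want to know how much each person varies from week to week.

First I need to rebuild the cocktail around concentrations after digestion, including those of compounds that look impossible to conjugate. I should expect around ten times more methional, fifteen times more dimethyl trisulfide and perhaps thirty times more β-damascenone. Multiplying each inherited amount by its own factor takes methional from 4 ng to about 40 ng. Indole and guaiacol need several hundred times more label.

If I scaled up only the phenols, the other analytes could dwarf their standards, and error from extrapolation would look like weekly variation. With no untreated arm, I would never see the rise directly. A second column cannot repair that mismatch, and I must still look for coelution in the digests.

The multipliers are not well established, so I will digest early specimens from several volunteers, add the new cocktail afterward and tune it until analyte and label roughly match. My calibration will extend fivefold to either side of that point. I will also save spare urine, because some people will need a different spike.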